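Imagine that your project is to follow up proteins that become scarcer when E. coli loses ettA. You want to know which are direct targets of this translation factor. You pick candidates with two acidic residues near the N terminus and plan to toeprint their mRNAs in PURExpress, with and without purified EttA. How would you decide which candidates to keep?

Each ribosome band on your gel comes from reverse transcriptase running into a ribosome that stays put. You might expect every target to give such a band until EttA relieves it. But aceB, a real target, shows nothing at its motif in either of your conditions. You would throw it away. Perhaps the ribosomes fall off, or perhaps they pause too fleetingly. We don't know.

What does reveal that site is EttA-EQ2, a mutant deficient in ATP hydrolysis. So run three lanes: buffer, 5 µM active EttA and 5 µM EQ2.

Now, don't celebrate the first band you see, because EQ2 also catches ribosomes at initiation, motif or no motif. Mark that position with thiostrepton. Then repeat all three lanes with both acidic residues changed to Asn or Gln, and credit the motif only with bands that vanish.

Measure reporter output too, since an acidic pair alone doesn't make a target. Keep every candidate whose output responds in the purified reaction, and use the six lanes to place its site.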